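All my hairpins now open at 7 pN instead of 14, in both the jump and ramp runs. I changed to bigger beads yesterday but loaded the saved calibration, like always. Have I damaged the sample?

Your sample is almost certainly fine. The saved calibration is the likely culprit, because bead size changes both trap stiffness and detector sensitivity. Your hairpins are probably still opening at 14 pN, with the software reporting half that.

1. Trap a new bead with no tether, at your usual laser power and depth.
2. Enter the new bead size, checking whether the software wants radius or diameter.
3. Record a power spectrum for 10 to 20 seconds and update both stiffness and sensitivity, for each trap you use. Stay several bead diameters from the surface or apply the wall correction.
4. Zero the force and rerun a few hairpins at your usual ramp speed.

If they still open at 7 pN, check that torsionally unconstrained DNA overstretches near 65 pN, or go back to the old beads. If the force scale proves correct, remake the buffer, since low salt weakens hairpins.

You can probably rescue the recent runs by reprocessing the raw signals with the new calibration, provided the laser and detector settings were unchanged. Bear in mind that the jumps really went to about twice their set forces, so those rates need reassigning, and the ramp loading rates need correcting too.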